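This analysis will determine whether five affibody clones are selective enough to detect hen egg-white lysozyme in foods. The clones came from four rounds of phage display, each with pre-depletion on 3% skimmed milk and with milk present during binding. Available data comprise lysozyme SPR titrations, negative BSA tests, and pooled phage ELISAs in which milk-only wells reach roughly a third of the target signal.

The primary comparison will be against purified bovine α-lactalbumin, the milk protein that shares lysozyme's fold. Its binders can persist despite milk depletion, and the ELISA background may reflect them. Negative BSA tests cannot exclude this.

Each clone will be titrated against both proteins in twofold steps from about 0.08 to 10 µM, using one orientation and fitting model. We will record whether the α-lactalbumin is calcium-depleted. Selectivity will be reported as Kd(α-lactalbumin)/Kd(lysozyme), with ratios near one classed as non-discriminating and any Kd above 10 µM marked approximate.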